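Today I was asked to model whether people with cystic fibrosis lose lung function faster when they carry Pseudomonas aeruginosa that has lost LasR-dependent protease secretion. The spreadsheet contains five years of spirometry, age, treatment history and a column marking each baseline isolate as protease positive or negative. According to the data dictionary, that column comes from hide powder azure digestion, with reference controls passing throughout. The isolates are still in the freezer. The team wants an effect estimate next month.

My estimate depends on that column, and I cannot trust its positives yet. Hide digestion can persist in clinical lasR mutants despite well-behaved reference controls. Patients with deficient isolates may therefore be sitting in my comparison group, blurring any real difference.

Before fitting anything, I will request density-matched filtrates and have each tested for skim milk clearing and Elastin-Congo Red digestion. Wild-type dilutions will put both on a relative scale, where I would expect deficient isolates to show about a third of normal activity or less.

Someone who has seen neither genotypes nor spirometry should set cutoffs between proficient and deficient controls. Low on both becomes reduced, even if the old entry says positive. Retained on both becomes intact. Unclear results get rerun, and continuing splits keep their own labels.

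Could I just correct the old labels statistically? No, the evidence is too sparse to supply an error rate, or to promise that the replacements catch everything. I will ask for clinical parent and mutant pairs as a check, then model decline using the new calls.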